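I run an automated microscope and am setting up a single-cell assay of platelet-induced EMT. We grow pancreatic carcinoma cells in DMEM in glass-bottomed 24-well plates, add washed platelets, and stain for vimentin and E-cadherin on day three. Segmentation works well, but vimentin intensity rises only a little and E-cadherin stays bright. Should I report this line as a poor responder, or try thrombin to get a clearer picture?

Hold off on both. Thrombin bypasses the tumor-triggered activation you want to observe, and the faint response may come from your medium. Its calcium, about 1.8 mM, probably lets platelets fire while still in suspension. Binding most of it with EGTA can strengthen induction, but the useful range is tight. Expect it near 2 mM, with little response left above 3 mM.

Begin with a pilot crossing six EGTA levels (0, 1, 1.5, 2, 2.5 and 3.5 mM) with three treatments: buffer, platelets and 20 ng/mL TGF-β. Make one plate for imaging and another for RNA.

Let the washed platelets wait at room temperature, at 2–4 × 10⁸/mL in PBS containing 1% BSA and 0.2% disodium citrate. Refeed the confluent cells with 220 µL per well. Calculate the EGTA addition as desired concentration × final volume ÷ stock concentration. For 2 mM in 240 µL, that means 4.8 µL of a 100 mM solution. Pipette it in and follow at once with platelets to about 2 × 10⁷/mL.

Wash and lyse the RNA plate after 18–20 hours. Give the imaging plate two volumes of fresh medium at 24 hours, then rinse and fix on day three.

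Your working dose is the one giving the highest platelet-induced vimentin without shifting the buffer or TGF-β wells or loosening cells from the glass. Check it with a 30-minute pretreatment of 5 µM SB431542 to learn whether the signal runs through TGF-β. A different medium will need its own pilot.

When reading the images, remember that high starting vimentin limits fold change and that E-cadherin need not fall. Chelation can itself disturb junctions, so do not credit altered cell borders to platelets.

The evidence behind this approach is slim and the mechanism unconfirmed, so judge the benefit against your own EGTA-free wells before describing the line.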